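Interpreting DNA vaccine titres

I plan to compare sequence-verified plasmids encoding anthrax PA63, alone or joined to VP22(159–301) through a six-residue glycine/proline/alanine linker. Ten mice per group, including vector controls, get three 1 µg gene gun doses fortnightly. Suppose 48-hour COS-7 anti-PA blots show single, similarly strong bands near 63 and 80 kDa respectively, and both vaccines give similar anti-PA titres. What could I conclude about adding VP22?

Let's start with whether we really made a fusion. The VP22 fragment has 143 residues, and the linker adds six. At roughly 110 Da each, that adds 16 kDa to 63 kDa, matching our band near 80 kDa.

Could the junction split and leave us comparing PA63 with itself? To hide a substantial benefit, much of the fusion would have to be cleaved. The released PA63 should then appear near 63 kDa, since our other lane shows that it accumulates and is detected. We see only the full-length band, at similar strength. A blot might miss roughly 5 to 10% cleavage, but that leaves most of the protein joined. Mouse skin is not COS-7, yet a short glycine/proline/alanine linker gives us no particular reason to expect different processing there.

Next, we can ask whether the response has saturated. One microgram of a roughly 7 kb plasmid is about 10¹¹ copies, although only a small fraction reaches nuclei. That is an ordinary, effective gene gun dose, and three doses over four weeks could narrow an early difference. The gun also delivers DNA directly into skin cells, including dendritic cells, so any help with antigen delivery may matter less. These points limit how far we can generalize, but the comparison remains valid for this schedule. With ten mice per group and a typical two- to threefold scatter in titres, we could expect to detect roughly a three- to fourfold gain, while a 1.5-fold gain could escape us.

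Provided both groups clearly exceed the vector controls, we can conclude that adding VP22(159–301) gave no detectable improvement in anti-PA titre under this regimen, despite comparable expression of an intact fusion in cultured cells. We have not tested whether it helps at lower doses or by other routes, or whether it changes neutralization, T-cell responses or protection.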